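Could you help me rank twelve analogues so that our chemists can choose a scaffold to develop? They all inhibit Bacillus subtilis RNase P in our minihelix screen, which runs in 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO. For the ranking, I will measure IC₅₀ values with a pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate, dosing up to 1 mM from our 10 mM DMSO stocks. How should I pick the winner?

Settle the solvent before ranking anything. Your top dose brings in 10% DMSO, which will probably slow the new assay badly and may leave too little activity to distinguish the analogues. RNase P can withstand roughly 30% with a minihelix in high magnesium and salt, yet only about 2% under conditions like your follow-up.

1. Measure initial rates with the mimic in its own buffer at 0, 0.5, 1, 2, 5 and 10% DMSO. Accept levels that match the solvent-free rate. The quoted limits rest on few assays, so keep DMSO if 10% passes.
2. Otherwise, change the stocks. Reaching 1 mM at 2% DMSO requires 50 mM. Alternatively, dissolve fresh powder in PEG 200, for 10% final, after checking solubility and titrating PEG in the same way.
3. Collect curves within the linear phase, with both vehicle and solvent-free controls.
4. Rank on the new values alone, since screening potencies can shift severalfold or more in either direction.

Before committing to synthesis, verify the leaders by denaturing gel, direct binding and dose-dependent substrate displacement, and exclude compounds that merely bind the substrate.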